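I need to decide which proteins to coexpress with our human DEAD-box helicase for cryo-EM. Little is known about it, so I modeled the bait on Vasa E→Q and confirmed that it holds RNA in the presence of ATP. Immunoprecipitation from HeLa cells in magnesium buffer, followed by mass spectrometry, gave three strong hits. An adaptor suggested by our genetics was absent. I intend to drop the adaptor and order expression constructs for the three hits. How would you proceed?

Ordering now could leave you building a complex that lacks its central partner. Your subunit list comes from a mutant that has never been shown to trap proteins. Outside Vasa, E→Q can weaken a protein interaction while preserving the grip on RNA, so the adaptor's absence does not rule it out. Settle the composition first.

1. Express the full-length wild-type helicase so that complexes assemble normally. Prepare mutant and empty-vector cells in parallel.
2. Make a base buffer of 30 mM HEPES-KOH, pH 7.3, with 150 mM potassium acetate, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. Make sure your resin withstands the reductant.
3. Divide each harvest into three before lysis. Give one portion 1 mM EDTA, with no magnesium or ATP. Depriving the enzyme of magnesium blocks hydrolysis and may keep partners from leaving. Give the second 5 mM magnesium acetate, and the third magnesium plus ATP or AMP-PNP.
4. Rotate with resin for an hour at 4°C, then wash three times without changing conditions.
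5. Blot for the adaptor and express its signal relative to captured bait. Look for the strongest enrichment over empty vector. Let this result decide, because support for EDTA comes from only a couple of helicases, and it will disrupt an assembly that needs divalent metals.
6. Retain the mutant only if it recovers partners better than wild type does here.
7. Repeat the mass spectrometry with and without nucleotide. Some proteins need it to bind and others are expelled by it, so keep the lists separate. Merging them could suggest a particle that never exists.
8. Test the candidates, including your original three, by reciprocal immunoprecipitation at endogenous levels and pull-downs with purified helicase.

Then order constructs for confirmed partners that bind under the same condition, and use that nucleotide state as your starting point for reconstitution.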